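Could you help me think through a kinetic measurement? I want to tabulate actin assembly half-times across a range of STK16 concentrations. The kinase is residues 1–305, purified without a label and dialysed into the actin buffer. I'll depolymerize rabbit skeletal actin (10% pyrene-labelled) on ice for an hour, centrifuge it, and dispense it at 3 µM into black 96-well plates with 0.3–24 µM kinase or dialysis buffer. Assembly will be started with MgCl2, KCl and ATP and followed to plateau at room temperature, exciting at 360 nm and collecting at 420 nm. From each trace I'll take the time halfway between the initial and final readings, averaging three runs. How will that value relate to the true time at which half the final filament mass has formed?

Your midpoint equals the mass half-time provided that fluorescence rises linearly with polymer and that your first and last readings capture the real start and finish. Pyrene-actin is a good linear reporter at 10% labelling, and collecting at 420 nm, somewhat off the emission peak, mainly costs signal.

The first thing I'd consider is whether up to an eightfold excess of kinase alters that signal. Unlabelled protein absorbs very little at these wavelengths, and any constant background or proportional attenuation cancels when you take each trace's own midpoint. Even quenching through filament binding cancels if occupancy stays roughly constant. To shift the half-time appreciably, brightness per polymerized subunit would have to change substantially during assembly, for example through slow binding or tight binding by a limiting amount of kinase. That is possible, but nothing here suggests it. A plateau lowered by monomer sequestration is also harmless, since you are asking about half of that well's final mass.

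The other consideration is assembly before the first reading. If 10% has already polymerized, your midpoint marks 55% of the final mass, which is a modest delay. Centrifuged actin at 3 µM normally shows a lag and assembles over many minutes to tens of minutes, so a delay of roughly half a minute loses very little. It would matter only if the kinase shortened assembly to a few minutes or less, and you would see that as a raised, already climbing start.

Your value should therefore closely match the true time of half-maximal filament mass across the series, with any bias probably smaller than the variation between runs. Count time from salt addition in each well, interpolate where fluorescence crosses the midpoint, and tabulate the averages as planned.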